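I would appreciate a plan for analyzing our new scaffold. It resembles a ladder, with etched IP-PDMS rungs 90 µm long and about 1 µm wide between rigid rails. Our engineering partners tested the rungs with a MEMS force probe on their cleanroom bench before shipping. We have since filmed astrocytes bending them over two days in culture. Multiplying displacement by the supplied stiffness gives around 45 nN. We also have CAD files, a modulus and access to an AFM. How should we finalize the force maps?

Numbers like these arise when a rung is characterized in air and then bent by cells in liquid. Slender IP-PDMS can become about six times more compliant simply on immersion, whichever instrument tested it. Bringing it to 37°C and culturing for two days adds little. Your 45 nN may thus be nearer 7 or 8 nN, but the evidence for that ratio covers only one geometry and process, so your ladder needs its own wet measurement.

1. Make matching ladders at a substrate edge. Mount them at 90° so that the AFM loads the rungs across their narrow dimension, as the cells do.
2. Select a calibrated tipless cantilever with stiffness k_c within threefold of the anticipated wet value. One sixth of the supplied figure is a sensible starting guess.
3. Submerge the sample and acquire slow curves on rigid substrate and at a rung's midpoint. This is the step that matters most. Calculate S as rigid slope over rung slope, then k = k_c/[(S − 1)cos²θ], with θ the cantilever tilt.
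4. Confirm stability in warm medium over two days. Cover the full displacement range in your movies, and convert with the measured curve wherever it departs from a line.
5. Extract displacement δ from living cultures, as fixed or dried rungs may be distorted. Keep events in which a single astrocyte loads the rung and it springs back on release.
6. Map central pulls as point loads with F = kδ. For contacts toward the rails, measure the higher local stiffness.

Your CAD files cannot spare you this work. Immersed beams can remain three to eight times stiffer than predictions that leave out prestress, possibly because shrinkage tensions them, although this is unconfirmed. Avoid rescaling the measured k with such a model, too. Its large-deflection correction would exaggerate stiffening if tension dominates.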